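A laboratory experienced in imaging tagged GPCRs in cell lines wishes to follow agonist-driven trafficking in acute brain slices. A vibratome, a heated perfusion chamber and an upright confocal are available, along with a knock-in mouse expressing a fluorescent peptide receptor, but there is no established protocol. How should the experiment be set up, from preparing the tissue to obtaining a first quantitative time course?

I would establish the response in slices fixed at set times, then move to live imaging. Knock-in expression is usually far dimmer than in cell lines, and fixed tissue lets you amplify the tag with an antibody.

Choose a region with strong somatic expression in mice aged four to eight weeks. Cut 250 to 300 µm slices in ice-cold, carbogenated sucrose solution, recover in ACSF for 30 minutes at 32 to 34°C, then rest for an hour at room temperature. NMDG recovery is better for older animals.

Cutting probably releases endogenous peptide, which can internalize receptors before you start. Recover and hold some slices in a reversible antagonist (1 µM SR48692 for NTSR1, for example), switching to drug-free ACSF just before baseline. A high agonist dose (10 µM PD149163 for NTSR1) can overcome carryover, though onset and potency may be distorted. This won't help every receptor, so compare with ordinary recovery, and lengthen the washout if responses are slow.

For the pilot, apply a saturating agonist concentration, typically 1 µM peptide, for 0, 5, 15, 30 and 60 minutes at 34°C. Include vehicle and antagonist controls, using opposite hemispheres as pairs. Fix in 4% paraformaldehyde and stain, with wild-type tissue to define background.

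For live work, anchor the slice with a harp and perfuse at 2 to 3 mL per minute, confirming 32 to 34°C beside the tissue because cooling slows endocytosis. Use a 40x or 60x dipping objective with an NA near 1.0, and choose healthy cells 20 to 50 µm deep. Collect short stacks at 1 µm steps every two to three minutes at minimal laser power, covering ten minutes of baseline and 30 to 60 of agonist. Add an hour of washout with antagonist to follow recycling. Use each slice once, and time solution arrival with a dye so that zero is accurate.

Register the stacks, subtract background, and measure intracellular fluorescence as a fraction of the cell total. Aim initially for five to ten cells per slice from four to six mice, treating the mouse as the replicate, and fit the plateau and half-time. Identically imaged vehicle slices reveal bleaching and deterioration.

Puncta at baseline suggest lipofuscin if wild-type slices have them too, and otherwise injury, endogenous peptide or a normal intracellular pool. Weak responses may improve with peptidase inhibitors such as thiorphan and bestatin. If live signal is too dim, try homozygotes or build the curve from the fixed series.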